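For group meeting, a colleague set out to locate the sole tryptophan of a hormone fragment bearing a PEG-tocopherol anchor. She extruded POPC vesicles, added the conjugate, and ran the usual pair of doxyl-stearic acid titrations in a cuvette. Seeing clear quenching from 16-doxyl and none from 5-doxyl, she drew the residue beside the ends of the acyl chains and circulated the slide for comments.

**Review:** The slide overreaches, since a core residue should ordinarily register 5-doxyl too. Quenching by 16-doxyl alone fits a water-facing tryptophan, likely reached when the label snorkels upward, and cannot establish depth.

She should determine the acrylamide constant Ksv before and after adding vesicles, using I₀/I = 1 + Ksv[acrylamide], where I₀/I is the fold decrease in fluorescence. She also needs emission spectra and a di-8-ANEPPS binding titration to exclude unanchored peptide. Only marked protection with blue-shifted emission would justify her drawing. Until then, she should show the residue at the surface and mark that placement as provisional.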